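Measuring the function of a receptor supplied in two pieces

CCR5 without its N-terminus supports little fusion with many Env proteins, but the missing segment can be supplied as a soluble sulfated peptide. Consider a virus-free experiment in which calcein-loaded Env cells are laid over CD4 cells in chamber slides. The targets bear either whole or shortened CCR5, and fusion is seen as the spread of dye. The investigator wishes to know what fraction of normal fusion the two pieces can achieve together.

The answer depends heavily on how long the pieces have to assemble. Peptide binding is rapid, but the engagement of shortened CCR5 that follows appears to require hours. In a coculture started at 37°C, Env probably loses activity first, and rescue can be underestimated severalfold. Cooling prevents fusion while permitting assembly, but only time spent with bound peptide seems to count. A preincubation that receives peptide near its end may thus be no better than none.

The procedure begins by locating the highest temperature that blocks fusion for each receptor. For shortened CCR5, tested with peptide, this is about 27°C. For whole CCR5 it is about 18°C, which is too cold for the shortened form to engage well. Peptide is added, initially at 200 μM, at the moment the cells meet. Each slide spends two hours at its own arrest temperature and then two hours at 37°C, with no removal of peptide, before imaging.

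The fusion fraction F is the number of fused cells divided by the sum of fused cells and unfused targets in contact with an effector. It enters the following formula:

Percent rescue = 100 × [F(shortened with peptide) − F(shortened alone)] / F(whole).

Several controls make this number interpretable. A saturating gp41 inhibitor added just before warming should leave essentially no dye spread, confirming arrest. Direct-coculture and late-peptide chambers reveal whether the schedule helped, and a series of hold lengths locates the plateau. Coreceptor density must be matched or reported, because a twofold difference can substantially change assembly.

These checks matter because the timing has been characterized for a single wild-type Env, the temperature advantage derives from a peptide-independent variant, and inactivation is an inference. Gains should be smaller for Envs that use peptide readily or do not need it. The result expresses capacity in favorable circumstances rather than efficiency at body temperature.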